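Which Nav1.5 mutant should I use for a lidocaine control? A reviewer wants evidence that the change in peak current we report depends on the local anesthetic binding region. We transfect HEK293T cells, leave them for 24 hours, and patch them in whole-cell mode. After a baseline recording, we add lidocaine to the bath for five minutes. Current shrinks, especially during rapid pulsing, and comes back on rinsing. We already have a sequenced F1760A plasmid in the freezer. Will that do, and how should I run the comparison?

Put your F1760A plasmid through the same protocol as wild type, because it is the right mutant for this question.

The choice would need more thought if you had cultured cells with a drug for a day and found increased current after removing it. Mexiletine does this even in F1760A, and Y1767A is the better starting point for that effect. Your 24 hours are only expression time, however. Lidocaine is present for five minutes and reversibly reduces current, so you are measuring acute block, where F1760 matters most.

1. Transfect both constructs on the same days, over several independent transfections. Use the scatter in your existing recordings to decide how many cells you need.
2. Compensate series resistance, and reduce bath sodium if currents are large. About 15 mM usually helps keep the voltage under control.
3. Measure steady-state inactivation for each construct, and choose a holding potential at which both are fully available, such as −140 mV. Lidocaine favors inactivated channels, so a gating shift could change its apparent potency.
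4. Record infrequent single pulses and then a rapid train without drug. Repeat both after five minutes in lidocaine, keeping concentration and timing identical between constructs.
5. Rinse and confirm recovery, so that you do not count rundown as block.
6. Calculate tonic block as 1 − (peak in drug / baseline peak). For each train, calculate 1 − (last peak / first peak), and subtract the drug-free value to obtain use-dependent block.
7. Compare these measures between constructs, treating cells as nested within transfections.

Expect F1760A to weaken use-dependent block markedly, although some resting block may remain. You can then tell the reviewer that the effect depends on the principal residue of the local anesthetic site.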